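A rule written for the ideal specimen excludes real specimens that depart from it. Biophysicists, for example, watch molecular motors turn by attaching beads to them. Accepting only visibly circular paths discards many active motors, whose rotation can still be detected in the frequencies of their motion.

Geneticists seeking a mutation that makes sterile maize fertile may insist that all fertile offspring carry it. Some offspring acquire a different mutation with the same effect, and the true candidate is struck off. Both searches need room for imperfection, with a separate control on false positives.

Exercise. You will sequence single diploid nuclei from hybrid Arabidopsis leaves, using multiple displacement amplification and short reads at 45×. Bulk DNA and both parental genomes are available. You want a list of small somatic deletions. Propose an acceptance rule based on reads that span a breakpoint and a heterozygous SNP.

Solution. Theory offers an ideal signature, a haplotype without any reference reads, but making an ideal compulsory rejects true cases blurred by error. That signature is our perfect circle, and a deletion read misplaced or misclipped so that it resembles reference is our exceptional offspring. Strictness costs about 30% of deletions in comparable single-cell data, and may shorten this list too.

Permit one reference-looking read on the deletion haplotype, with at least two deletion reads there and none on the other. Check on inherited heterozygous deletions that this improves recovery over permitting none. A read cannot be bred and retested, so control false calls statistically. For each nucleus, fit the candidate rate against read support as a steady true rate plus decaying errors, and take the lowest threshold with an estimated error share below 10%.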